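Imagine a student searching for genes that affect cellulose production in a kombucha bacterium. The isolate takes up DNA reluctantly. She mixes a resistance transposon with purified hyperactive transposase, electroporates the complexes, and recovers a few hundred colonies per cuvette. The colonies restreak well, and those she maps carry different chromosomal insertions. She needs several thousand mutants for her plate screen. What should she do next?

Most people would run more electroporations with the same enzyme, and they would be right. Reducing activity is worth considering when cells must propagate a plasmid encoding both transposase and transposon, because leakage can erode the culture before induction. Our student delivers ready-made protein-DNA complexes. No donor has to survive, and high activity makes the most of the little DNA that enters. She should divide her target by the yield per cuvette, run that many independent electroporations plus a few spares, select, and confirm diversity by mapping junctions.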